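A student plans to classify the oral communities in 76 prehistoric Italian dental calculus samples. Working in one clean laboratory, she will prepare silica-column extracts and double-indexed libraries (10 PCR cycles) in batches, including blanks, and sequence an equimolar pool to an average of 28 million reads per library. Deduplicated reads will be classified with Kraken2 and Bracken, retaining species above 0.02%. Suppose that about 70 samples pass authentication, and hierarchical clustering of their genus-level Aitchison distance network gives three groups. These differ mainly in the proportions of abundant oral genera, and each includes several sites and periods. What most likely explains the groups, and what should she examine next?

The groups are separated by abundant oral genera, which points to real differences in the biofilms. Could batch or depth produce this? Reagent contaminants mainly add rare, non-oral taxa, and one shared protocol is unlikely to reorder the dominant ones. Even with only a few million classified reads, the 0.02% cutoff represents hundreds of reads, so abundant genera are measured precisely. The groups most likely reflect ecological states of plaque, plausibly stages of maturation shared across sites and periods. She should next identify the taxa driving each group, comparing early colonisers such as Streptococcus and Actinomyces with late anaerobes such as Tannerella and Methanobrevibacter, then relate membership to tooth position and dental pathology.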